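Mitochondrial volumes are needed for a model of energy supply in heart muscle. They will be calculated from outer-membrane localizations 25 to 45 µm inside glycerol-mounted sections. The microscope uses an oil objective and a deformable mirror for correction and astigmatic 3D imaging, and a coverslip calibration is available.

Most people would correct aberrations and reuse the coverslip astigmatism. Near focus, the spot's width difference is Δ ≈ sz, with slope s. Residual higher-order spherical aberration lowers s at depth, so the coverslip slope s₀ returns heights of (s/s₀)z, distorting volumes. Recalibration leaves an error of σΔ/s, where σΔ is the uncertainty in Δ. We must therefore restore s = s₀ by increasing astigmatism with depth. Simulate each depth's point spread function, refocus, subtract only corrected modes, and acquire with the amplitude that reproduces the coverslip curve.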